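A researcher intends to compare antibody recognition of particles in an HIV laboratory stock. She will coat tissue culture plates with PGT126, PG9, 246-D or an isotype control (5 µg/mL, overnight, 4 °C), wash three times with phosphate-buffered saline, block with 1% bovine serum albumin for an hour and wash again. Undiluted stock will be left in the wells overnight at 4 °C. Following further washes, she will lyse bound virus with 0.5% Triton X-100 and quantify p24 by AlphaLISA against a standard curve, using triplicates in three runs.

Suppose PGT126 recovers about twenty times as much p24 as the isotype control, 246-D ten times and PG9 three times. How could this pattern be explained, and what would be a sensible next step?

Picture a virion entering the well. It may carry intact trimers, misfolded or uncleaved Env, and gp41 stumps left by gp120 shedding. It diffuses overnight, and once an antibody holds it through the washes, all its p24 counts, whichever Env form provided the handle. PGT126 recognises a V3 glycan site on several forms, 246-D recognises a gp41 region exposed mainly on nonfunctional Env, and PG9 prefers a properly assembled, suitably glycosylated trimer apex.

Could the plastic create the ranking? Adsorption inactivates some antibody, but these are all IgGs coated in excess, and a virion meets many of them. PG9 would need to be impaired roughly ninefold relative to PGT126 to explain their background-subtracted difference. That is unlikely to be the main cause, although coating and binding kinetics can shift the ratios. Nor would it explain specific capture by 246-D.

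Could the virion change while waiting? Some Envs are cold-sensitive, but most tolerate a night at 4 °C, and the stock will already have acquired nonfunctional Env during production at 37 °C.

The likeliest explanation is a stock with mixed Env forms, displaying accessible PGT126 sites, substantial exposed gp41, and fewer or more weakly bound PG9 sites. These can coexist on one particle, so the ratios are not population fractions. I would next stain the same stock in suspension by flow virometry, which checks the ranking without the plate, and run neutralisation alongside. Strong capture with little neutralisation by 246-D would support its binding nonfunctional Env.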